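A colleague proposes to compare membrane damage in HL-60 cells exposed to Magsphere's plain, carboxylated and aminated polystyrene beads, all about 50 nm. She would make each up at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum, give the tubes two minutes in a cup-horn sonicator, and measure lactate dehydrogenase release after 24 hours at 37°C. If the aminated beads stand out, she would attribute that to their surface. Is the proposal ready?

Sonicating every tube alike is the customary way to be fair, but here it introduces a second variable. In this medium, the cup-horn aggregates Magsphere's 50 nm aminated beads while leaving the other two types mostly single. A difference in enzyme release could then reflect clumping as well as surface chemistry.

She should mix the aminated beads by vortexing alone, immediately before dosing. Most will be single, with a few pairs and triplets. Dynamic light scattering will give a polydispersity index, a measure of size spread, near 0.2.

The plain and carboxylated beads can keep their two minutes, at 30 W and room temperature, pulsed 20 seconds on and 20 seconds off, although it is unclear whether this improves on vortexing.

Even vortexed aminated beads form aggregates, mainly below 100 nm, over a day at 37°C. She should confirm the starting dispersions by electron microscopy, size them at dosing and at 24 hours, and interpret the damage with that drift in mind. I would approve the proposal with those changes.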